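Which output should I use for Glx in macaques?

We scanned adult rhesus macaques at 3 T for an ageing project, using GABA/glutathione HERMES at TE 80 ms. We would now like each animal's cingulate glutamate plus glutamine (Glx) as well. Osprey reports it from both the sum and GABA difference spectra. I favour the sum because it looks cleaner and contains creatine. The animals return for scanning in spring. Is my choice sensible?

Best answer: I would provisionally choose the difference spectrum. Both use all your transients, and in adult humans the sum usually scatters more between individuals, with cingulate coefficients of variation around 20–25% against 10–17%. Sum Glx can also track linewidth. Neither dependably reproduces the ranking from short-TE PRESS, and no conversion factor can repair a ranking.

Findings vary among labs and may not transfer to macaques, so test this in your colony.

1. Declare Glx exploratory, with the difference estimate as the main analysis and the sum as a sensitivity analysis. Never pool them.
2. With ages masked, calculate SD/mean and the correlation with linewidth for each. Extra scatter in the same animals suggests noise.
3. Inspect frequency drift, which changes Glx co-editing in the difference spectrum.
4. Include linewidth in the age model.

Above all, add short-TE PRESS in the same voxel this spring and make it primary. Accept a HERMES estimate as a substitute only if its consistency intraclass correlation with PRESS exceeds about 0.75.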